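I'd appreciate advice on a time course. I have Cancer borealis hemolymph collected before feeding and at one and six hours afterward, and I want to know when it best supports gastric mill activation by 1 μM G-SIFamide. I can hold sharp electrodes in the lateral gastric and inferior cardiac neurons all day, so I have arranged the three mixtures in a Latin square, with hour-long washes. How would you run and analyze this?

What stands out is that every ganglion meets peptide in hemolymph three times. The first exposure suppresses gastric mill activation for hours, so two thirds of your square would mostly measure desensitization, although pyloric responses would look reassuring. Rotating the order cannot fix that.

Randomize each ganglion to a single collection time. Apply that hemolymph alone, then with peptide, for 15 minutes each. Recognize the rhythm by inferior cardiac bursts lasting a second or longer with pyloric interruptions, and compare rhythmic fractions across the three independent groups, using first exposures only.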